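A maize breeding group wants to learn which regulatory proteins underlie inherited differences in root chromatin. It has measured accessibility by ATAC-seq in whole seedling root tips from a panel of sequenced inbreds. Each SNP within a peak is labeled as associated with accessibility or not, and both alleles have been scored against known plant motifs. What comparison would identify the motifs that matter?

Root tips mix cell types. Suppose endodermal regions hold a fraction f of associated SNPs. An endodermal factor's motif is altered at chance rate b everywhere, but at b + d among those SNPs. Pooling gives f(b + d) + (1 − f)b = b + fd, shrinking the excess to fd.

Testing within endodermal regions restores d. Because b actually varies with regional motif content, controls must come from there too. Therefore, define each cell type's regions from an independent single-cell ATAC root atlas, and compare alteration rates of associated and non-associated SNPs within each, using Fisher's test corrected across motifs and sets.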